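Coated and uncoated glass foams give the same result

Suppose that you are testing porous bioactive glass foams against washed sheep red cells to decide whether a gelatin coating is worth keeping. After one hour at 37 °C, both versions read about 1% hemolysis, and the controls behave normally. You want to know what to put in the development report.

Writing "non-hemolytic, coating has no effect" would claim more than one hour can show. In some porous bioceramics, substantial lysis and differences between coatings emerge later. Whether your glass behaves this way takes a longer incubation to find out.

Rerun matched triplicates, stopping one set at 1 hour and another at 24. Include untreated cells, water-lysed cells and foam-only blanks with each set. Subtract the blanks, then divide the sample's absorbance above its untreated control by the lysed control's absorbance above that same baseline, and multiply by 100. List both results, and assess the gelatin using the 24-hour figures.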